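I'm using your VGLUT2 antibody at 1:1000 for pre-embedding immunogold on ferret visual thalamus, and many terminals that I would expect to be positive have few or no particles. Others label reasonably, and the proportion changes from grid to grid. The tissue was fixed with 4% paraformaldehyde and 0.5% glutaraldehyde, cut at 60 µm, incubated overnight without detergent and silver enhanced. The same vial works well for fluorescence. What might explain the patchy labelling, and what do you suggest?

The likeliest cause is limited penetration. Without permeabilisation, gold reagents often reach only the outer few micrometres of a 60 µm section, so grids cut at different depths label differently. To check, cut an existing section perpendicular to its surface. Labelling at both faces with an empty centre confirms it, and you can still use those blocks by collecting the first 2 to 3 µm of tissue.

Next time, cryoprotect in 30% sucrose and freeze-thaw two or three times over liquid nitrogen. Incubate in primary for 48 to 72 hours at 4 °C, then overnight in an ultrasmall or 1.4 nm gold Fab secondary at about 1:100. If necessary, add 0.05% Triton X-100 during blocking, accepting some membrane damage.

If labelling is weak even at the surface, glutaraldehyde may be masking the epitope, particularly if your fluorescence tissue was fixed without it. Treat with 1% sodium borohydride for 30 minutes, rinse thoroughly, and compare 1:250 and 1:500 with your current dilution, since gold often needs more primary. For new animals, try 0.1% glutaraldehyde. The fluorescence result makes a faulty vial unlikely.

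If particle size also varies, suspect uneven enhancement or silver loss in osmium. Rinse out chloride and phosphate before enhancing, keep time and temperature constant, and limit osmium to 0.5% for 15 to 30 minutes. Gold enhancement is a more osmium-resistant alternative.

Use large terminals with round vesicles and pale mitochondria as your internal positive control, because these are usually retinal and should label, whereas cortical and inhibitory ones generally should not. Follow each through several serial sections before calling it negative. Interneuron dendritic terminals can look similar in some preparations, though not all, so check whether an unlabelled one also receives a synapse, which would suggest a true negative. If you only need to identify terminals, immunoperoxidase with light DAB is a more sensitive fallback.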